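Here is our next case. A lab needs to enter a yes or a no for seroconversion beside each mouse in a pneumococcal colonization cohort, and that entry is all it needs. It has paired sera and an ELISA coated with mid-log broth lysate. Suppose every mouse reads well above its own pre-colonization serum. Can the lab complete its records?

Score them all as seroconverted. You would have reason to pause if the readings were weak or negative, or if you wanted to describe the size of the response. Sera from colonized mice generally react less with broth lysate than with biofilm lysate from a good biofilm-forming strain, so in those cases you would test on both. But look at what we were given. Each animal already clears its own baseline comfortably, and a bigger signal would only give us the same yes. The lab can fill in the column today.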